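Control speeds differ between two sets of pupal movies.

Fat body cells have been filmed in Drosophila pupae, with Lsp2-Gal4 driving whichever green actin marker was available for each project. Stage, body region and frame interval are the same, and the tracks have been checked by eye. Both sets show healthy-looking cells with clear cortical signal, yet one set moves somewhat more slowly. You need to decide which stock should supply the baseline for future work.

An actin reporter can label these cells well and still change how fast they migrate. Look up which one each stock carries.

GMA-GFP alters speed, apparently lowering it, without obvious structural defects. Do not clear it on appearance or because others have used it in fat body. Utrophin-GFP causes slowing along with dense, persistent meshwork, heavy bundles and internal rings. LifeAct-GFP produces no significant speed change and should be your default.

To confirm the cause, combine each reporter with nuclear mCherry and include an mCherry-only group under the same driver. Take matched three-hour widefield movies of roughly 20 pupae per group, starting around 16 hours after puparium formation. From corrected nuclear tracks lasting 90 minutes or more, obtain each pupa's mean of distance travelled over time. Divide each reporter group's mean by the control mean and subtract one, using pupae for the confidence interval.

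Accept a stock only if its bias is tolerable and its actin dynamics look normal by confocal. Expression level may contribute, so retest any new insertion, driver or fluorophore.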